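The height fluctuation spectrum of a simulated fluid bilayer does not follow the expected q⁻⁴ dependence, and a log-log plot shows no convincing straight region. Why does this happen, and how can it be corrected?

Most often the box is too small. The q⁻⁴ law holds only at wavelengths well above the membrane thickness, roughly q below 0.7 nm⁻¹. A 10 nm box starts at 0.63 nm⁻¹, so you see mainly the curved crossover to tilt and protrusions.

Plot q⁴S(q) against q, where pure bending gives a plateau, and use its shape to distinguish the causes:

1. A steady rise suggests tilt. Fit S(q) = kT/(κq⁴) + kT/(Kq²), with S normalised for area and K the tilt modulus, up to about 1 nm⁻¹, or enlarge the box to 25 nm or more.
2. Erratic lowest points suggest poor sampling, because long waves relax slowest. Discard equilibration, compare blocks, and extend until they agree, often 500 ns or more for atomistic systems.
3. A reproducible drop at low q suggests tension. Use semi-isotropic coupling with equal lateral and normal pressures.
4. Features that move with grid spacing, or come from a few frames, indicate analysis errors. Centre the intact bilayer, check leaflet assignments and empty cells, and average the two leaflet heights to remove thickness fluctuations.

If a larger system is unaffordable, use the lipid orientation spectrum, which gives the bending modulus from a few hundred lipids and can usually be calculated from your existing trajectory.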